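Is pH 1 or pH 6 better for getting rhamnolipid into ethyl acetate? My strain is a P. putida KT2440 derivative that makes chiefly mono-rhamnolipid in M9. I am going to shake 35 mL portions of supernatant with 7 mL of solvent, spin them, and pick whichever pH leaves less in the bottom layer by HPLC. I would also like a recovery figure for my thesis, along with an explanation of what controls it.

The bottom layer will be nearly depleted at both, while about a third to three quarters of your product will be absent from the clear top layer. Use pH 3. It produces less interphase, the material between the liquids, though a loss of at least a third is still normal.

Shake for 30 minutes at 250 rpm and room temperature, spin, and save the interphase. Assay the starting supernatant and both liquids, multiplying each concentration by its measured volume. Your thesis figure is solvent mass divided by starting mass, meaning the rhamnolipid in each.

The loss is well documented for this system, but its cause is unsettled. The leading explanation is that proteins and peptides hold rhamnolipid in the interphase. Alternatively, there may be too little free solvent, since much of your 7 mL dissolves in the water and some may be emulsified. An acetonitrile extract of the interphase can reveal product there without telling you why. More solvent or re-extraction might help, but neither is established.

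Whichever explanation is right, work at pH 3, keep the interphase, and quantify the top layer.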